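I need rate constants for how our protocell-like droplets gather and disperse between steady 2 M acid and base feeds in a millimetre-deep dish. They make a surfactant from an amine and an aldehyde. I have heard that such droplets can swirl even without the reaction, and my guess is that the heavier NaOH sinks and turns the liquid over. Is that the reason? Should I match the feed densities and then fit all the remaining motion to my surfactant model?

The swirling is real in at least one such emulsion, but its cause is unsettled. Buoyancy is plausible, as the base is roughly 5% denser than the acid. So is Marangoni flow arising from the emulsifier, oils, salt or neutralisation heat. Density matching is worth trying, but you cannot count on it to leave only reaction-driven motion.

You can get your rates without settling the mechanism. At your final depth and feed settings, film the complete system, one without amine and one without aldehyde. Repeat all three if you change densities. Extract the flow pattern and speed from each, and separately count droplets joining and leaving clusters. In that emulsion, clustering needs the product although the vortices do not, so a combined fit would risk assigning feed-driven transport to your kinetics.

Put circulation that survives the omissions into the model as measured background. Treat a change confined to one omission as that precursor's effect. Fit surfactant terms to gathering, and to speed, only where both omissions clearly weaken them.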